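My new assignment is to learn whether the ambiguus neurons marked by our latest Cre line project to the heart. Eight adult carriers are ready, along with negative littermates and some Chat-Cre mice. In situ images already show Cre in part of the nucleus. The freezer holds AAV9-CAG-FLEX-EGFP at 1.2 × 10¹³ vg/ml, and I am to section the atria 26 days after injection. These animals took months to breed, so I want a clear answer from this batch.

My instinct with such long axons is to inject the virus neat. That could cost me the batch. Mice given AAV in the ventrolateral medulla have been reported to deteriorate without warning two to three weeks later, just short of my endpoint. A healthy first week would tell me little about tolerance.

I will therefore make a one-in-ten working solution, using 1 µl of stock and 9 µl of cold sterile PBS. Coverage can come from placement. Cardiac neurons lie scattered along the nucleus, so I will target three levels on the right, spaced about 300 µm from front to back, giving each 50 nl and a five-minute rest before lifting the pipette.

For my records, dose is titer in vg/ml times volume in nl times 10⁻⁶. At 1.2 × 10¹² vg/ml, that makes 6 × 10⁷ vg per deposit and 1.8 × 10⁸ per mouse.

I cannot call that proven safe, because neither the cause nor the frequency of the toxicity is known. The Chat-Cre mice should go first and test this lot for all 26 days. I will write down humane endpoints before operating, then weigh the animals and watch their breathing and movement daily, most closely after the first week. If they fade late, I will pilot a lower dose before touching the carriers.

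After perfusion I will amplify EGFP with an antibody, identify ganglia with PGP9.5, and darken the background with 0.1% Sudan Black. Dim fibers will send me back to the staining protocol first.

To believe a projection, I need EGFP in ChAT-positive ambiguus cells, none in injected negative littermates, and none in the dorsal motor nucleus, the other vagal motor supply to the heart. To believe its absence, I need labeled cell bodies in the carriers and visible cardiac fibers in Chat-Cre mice treated identically.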